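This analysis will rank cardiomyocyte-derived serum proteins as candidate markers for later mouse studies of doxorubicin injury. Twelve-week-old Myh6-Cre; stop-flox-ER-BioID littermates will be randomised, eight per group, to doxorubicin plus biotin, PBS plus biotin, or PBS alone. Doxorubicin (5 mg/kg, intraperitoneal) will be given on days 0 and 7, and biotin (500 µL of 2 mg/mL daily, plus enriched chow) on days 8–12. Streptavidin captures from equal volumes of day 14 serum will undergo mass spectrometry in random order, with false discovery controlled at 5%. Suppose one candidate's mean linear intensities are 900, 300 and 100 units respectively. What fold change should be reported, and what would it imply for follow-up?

The PBS-alone group gives 100 units without added biotin, so some of the captured signal comes from bead binding or labelling with ordinary dietary biotin. That is a third of the PBS plus biotin signal, enough to compress the ratio. Subtracting it gives (900 − 100)/(300 − 100) = 4. We will report a fourfold increase in biotin-dependent signal, assuming similar background after doxorubicin, with the uncorrected threefold ratio alongside.

Could the labelling mice themselves give a misleading answer? Myh6-Cre can impair the heart, but overt dysfunction mainly develops in older animals, and these finish at fourteen weeks. All three groups are randomised littermates carrying both Cre and the ligase, so any baseline effect is shared. To mislead the ranking, the transgenes would have to create a doxorubicin response that ordinary hearts largely lack. A modest change in its size is more plausible, and would not alter the decision to pursue a fourfold candidate. No extra genotype arm is needed for this screen.

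If the increase is consistent across animals and passes the 5% false discovery threshold, which the means alone cannot tell us, the protein will go on the shortlist. The reading will be that more of this cardiomyocyte-labelled protein is present per volume of serum on day 14, a week after the second dose. It will be ranked by corrected effect size and its confidence interval. Follow-up will use a targeted assay in the later doxorubicin studies, relating serum concentration to troponin, histology and cardiac function. That assay will measure the protein from all tissues, so its fold change need not be exactly four.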